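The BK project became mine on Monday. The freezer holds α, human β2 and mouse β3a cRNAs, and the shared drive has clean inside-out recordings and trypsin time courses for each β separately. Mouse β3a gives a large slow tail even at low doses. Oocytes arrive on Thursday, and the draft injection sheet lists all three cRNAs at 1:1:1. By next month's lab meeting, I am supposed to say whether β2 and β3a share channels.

That sheet needs changing. Equimolar injection will give me essentially β2 currents, because β2 has a competitive edge of about fourfold or more. Since β3a inactivates two to three times faster, onset speed cannot explain it, and fresh cRNA is unlikely to cure it.

I'll make matched stocks, keep β2:α at 1:1, and give Thursday's batch β3a in 4-, 8-, 12- and 24-fold excess, with new single-β controls. My models will use the effective β2 share, p = sQ2/(sQ2 + Q3), with injected amounts Q and one shared factor s. Raw ratios might not even let the fits converge.

I'll pulse patches with 0.05 mg/ml trypsin and express steady current as a fraction f of its fully digested value. Controls should follow [1 − exp(−t/τ)]^n with n near four, supplying a = exp(−t/τ2) and b = exp(−t/τ3). Then I'll fit [1 − pa − (1 − p)b]^4 for mixing and p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation across all doses, freeing only s. Better residuals throughout would favor mixing without proving independence.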